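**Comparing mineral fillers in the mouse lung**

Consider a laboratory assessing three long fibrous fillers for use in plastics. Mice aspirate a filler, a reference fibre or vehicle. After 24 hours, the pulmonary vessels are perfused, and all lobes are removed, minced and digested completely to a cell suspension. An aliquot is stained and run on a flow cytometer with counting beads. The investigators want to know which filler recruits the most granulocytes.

The cells in this experiment come from a digest of the whole lung. That matters because counts obtained by lavage depend on cells washing out of the airspaces. When long fibres cause congestion and interstitial thickening, cells may be left behind, and a ranking then needs support from sections of unlavaged lungs taken at the same time. Digestion samples the tissue and airspaces together, whether or not saline could have reached them. The washout problem is absent, and the counts can be analysed in the ordinary way.

Begin by checking the acquisition record for clogs or unstable flow. Exclude debris, doublets and dead cells, select leukocytes, and identify neutrophils and eosinophils with the laboratory's validated panel. Apply the same gates to all samples without knowing their treatment.

Next, convert events to absolute numbers. Divide granulocyte events by bead events, multiply by the number of beads added to the tube, and divide by the fraction of the lung suspension that the tube contained. This gives granulocytes per mouse. A percentage is less useful, because it also changes when other cell populations rise or fall.

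Then confirm that the positive reference exceeds vehicle and that viability is comparable among groups. Plot every animal, take logarithms if the spread grows with the mean, and compare groups by analysis of variance with adjusted pairwise comparisons. Rank the fillers by their group estimates, giving confidence intervals and saying where neighbours cannot be separated.

Finally, state the basis of the dose. The number of fibres equals the administered mass divided by mean fibre mass, calculated as density × π × diameter² × length / 4. An order per microgram need not match an order per fibre.

The result answers the question about granulocyte recruitment after one day. Judging lasting harm also requires information on biopersistence and exposure.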